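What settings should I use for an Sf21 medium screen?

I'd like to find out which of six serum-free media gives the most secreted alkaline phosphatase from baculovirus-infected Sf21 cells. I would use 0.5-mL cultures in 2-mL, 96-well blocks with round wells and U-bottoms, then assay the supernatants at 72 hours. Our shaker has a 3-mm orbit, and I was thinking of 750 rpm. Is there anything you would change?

Raise the speed to 1,200 rpm, and leave it there once the virus is in. The reason comes from Hi5 and infected Sf9, which can settle in these blocks at lower speeds. Slow shaking risks poor growth in the former and inconsistent results in the latter. Sf9 was derived from Sf21, and both swell on infection, so I would start your cells at the same setting. Otherwise, erratic expression could obscure the differences between your media.

Seeing uninfected Sf21 thrive at 750 rpm wouldn't justify that speed, because enlarged cells of the same density sink faster.

If you have a reason to prefer 750, divide one infected Sf21 mix between two blocks and shake one at each speed for 48-72 hours. Sample the upper liquid of a few wells the moment shaking stops, then resuspend and sample again. More cells in the second sample means they were settling. Compare growth, viability and phosphatase activity as well. You can use 750 if the cells stay suspended and perform equally well. If the faster block wins, screen your media at 1,200 rpm.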